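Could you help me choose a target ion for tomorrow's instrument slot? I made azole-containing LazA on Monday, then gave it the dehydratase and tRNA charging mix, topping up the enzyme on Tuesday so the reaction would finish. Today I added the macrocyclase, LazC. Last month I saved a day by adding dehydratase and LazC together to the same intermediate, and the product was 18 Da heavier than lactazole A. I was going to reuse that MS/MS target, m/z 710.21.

Target m/z 692.20, the doubly charged ion of Dha4-lactazole, which is 18 Da lighter than native. The timing of LazC decides the direction of the shift. Last month it probably closed the ring before one slow serine had reacted. The azoles do not make that serine inert, and when dehydration finishes without LazC, all five free serines lose water, even the one that normally survives. If you kept a sample from before cyclization, check that dehydration removed about 90 Da instead of the native 72. Extract 701.20 and 710.21 as well, and use MS/MS to place the extra dehydration.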